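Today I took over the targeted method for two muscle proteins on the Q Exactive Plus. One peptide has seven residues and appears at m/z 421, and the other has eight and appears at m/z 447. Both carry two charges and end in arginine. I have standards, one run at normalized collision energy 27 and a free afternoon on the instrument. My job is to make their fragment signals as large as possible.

If I just bracketed the converted default, about 20-22 in direct units, I would probably pick the best of several excessive energies. Peptides this small seem to need very little to break, and their yield is usually greatest at 10-12. So my first injection goes at direct energy 10, as low as the instrument permits, followed by steps of 2 until the fragment areas plainly decrease. That range is only a guide, and my curves will decide. If they run downhill throughout, I will keep 10 and note that the real optimum may be lower.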